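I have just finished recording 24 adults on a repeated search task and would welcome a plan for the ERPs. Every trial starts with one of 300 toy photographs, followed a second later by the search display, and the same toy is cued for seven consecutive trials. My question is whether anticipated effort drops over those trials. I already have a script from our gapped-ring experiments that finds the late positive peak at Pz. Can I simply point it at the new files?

That script could miss your effect or reverse its meaning. Pictures of objects tend to produce a late frontocentral negativity that weakens on repetition, so the resulting upward shift would look like extra effort.

Before testing, reference to averaged mastoids, subtract a 200 ms pre-cue baseline and pool all seven presentations. Check polarity at Fz, Cz and Pz, and topography over 475–700 ms. If the wave is negative and frontocentral, replace peak picking with signed mean Cz voltage in that window. Call it a negative slow wave provisionally, since evidence is sparse, and quantify the earlier N2 (200–250 ms) and N400 (350–450 ms) independently.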